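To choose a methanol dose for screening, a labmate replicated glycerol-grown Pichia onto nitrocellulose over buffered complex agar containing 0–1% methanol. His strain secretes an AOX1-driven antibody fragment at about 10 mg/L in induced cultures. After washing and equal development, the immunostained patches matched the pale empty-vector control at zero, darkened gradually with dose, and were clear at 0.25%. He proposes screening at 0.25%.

His choice is sound. Omitting methanol can fail as a control when a strain secretes around a gram per liter, probably because even its uninduced output saturates the membrane stain. This strain makes about a hundredth as much, and its methanol-free patches look like the empty-vector control, so nothing is masking induction. He can read the increasing color as an ordinary dose response and go ahead with the screen at 0.25%, keeping the same washing and development conditions.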